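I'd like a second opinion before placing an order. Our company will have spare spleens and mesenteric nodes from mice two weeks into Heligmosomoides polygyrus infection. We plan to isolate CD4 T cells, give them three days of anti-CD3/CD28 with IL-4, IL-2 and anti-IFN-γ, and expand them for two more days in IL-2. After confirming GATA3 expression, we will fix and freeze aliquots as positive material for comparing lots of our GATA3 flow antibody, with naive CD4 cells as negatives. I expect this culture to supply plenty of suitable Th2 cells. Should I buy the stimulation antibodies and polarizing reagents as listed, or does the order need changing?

This recipe is normally applied to naive CD4 cells from uninfected mice, whereas yours will include effector and regulatory cells. Previously committed cells can resist polarization, but two weeks of H. polygyrus infection pushes the response strongly towards Th2, particularly in the mesenteric nodes. That history works in your favour, and plenty of naive cells should remain to respond to IL-4.

The worm also suppresses immunity, so could the culture fail to expand? CD4 isolation removes most suppressive myeloid cells, and the parasite and its secretions will not be present in the wells. Regulatory T cells will come along, but strong CD3/CD28 stimulation with added IL-2 generally overcomes their suppression. Some existing effectors may die on restimulation, which could reduce early yield, but I would expect the surviving cells to more than replace them over five days.

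Your purpose is also forgiving. You need a batch with clear GATA3 staining, without any requirement for uniform ancestry or cytokine secretion, and you will confirm expression before freezing. Any mixture of cells will be the same across aliquots, so it should not distort a comparison between antibody lots.

The naive cells do express some GATA3, so expect a low reference population rather than a completely blank one. They should still separate well from Th2 cells with your transcription factor staining protocol. If they come from these infected animals, select them as CD44 low and CD62L high to keep Th2 effectors out.

I think this culture is very likely to supply what you need. Buy the stimulation antibodies and polarizing reagents as listed.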